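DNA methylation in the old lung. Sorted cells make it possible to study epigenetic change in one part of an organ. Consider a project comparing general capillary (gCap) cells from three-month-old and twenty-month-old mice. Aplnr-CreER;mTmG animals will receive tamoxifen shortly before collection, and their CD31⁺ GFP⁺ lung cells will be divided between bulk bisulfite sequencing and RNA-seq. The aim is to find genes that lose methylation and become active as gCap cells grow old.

A hasty analysis would assign every difference to gCap cells, although the driver reaches other cells too. In young mouse lung, about 4% of labeled cells in sections lie in arteries and veins. Labeling in aged mice is untested, so allow for this minority without assuming the same share. A change within it, or a change in its abundance, could produce a small methylation shift and a large rise in an otherwise scarce transcript.

Familiar markers do not settle the matter. Labeled venous cells express Gpihbp1 and Npr3, so those transcripts do not prove purity. Aged gCap cells upregulate Slc6a2 and Vwf even without injury, so those alone do not prove contamination.

First, reserve reporter tissue from both ages under the same tamoxifen schedule. Identify veins and arteries by anatomy together with Slc6a2 and αSMA staining, and record where the labeled cells lie. These counts may miss the smallest vessels and do not measure the purity of the sort.

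Second, because carryover could alter the gene list, pilot extra gates. CD157⁻ and Kit-high are the first candidates to try. Validate purity and yield at each age, for example by profiling retained and rejected cells individually, since a Kit-high gate may discard activated gCap cells. Adopt the gates if they remove arterial and venous cells while keeping most gCap cells.

Third, if gating performs poorly, obtain the expression data by the workable but costlier single-cell route. Deplete CD45⁺ cells from dissociated lung, sequence, cluster and map the reporter transcript. Recognize veins by Bst1, Slc6a2 and Amigo2 together, and select the labeled gCap cells computationally.

Finally, and most importantly, locate the leading transcripts by in situ hybridization in the reserved sections. Report the CD31⁺ GFP⁺ profiles as those of gCap-enriched Aplnr-lineage endothelium, and take forward as gCap candidates the genes whose expression rises with age in labeled capillaries.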